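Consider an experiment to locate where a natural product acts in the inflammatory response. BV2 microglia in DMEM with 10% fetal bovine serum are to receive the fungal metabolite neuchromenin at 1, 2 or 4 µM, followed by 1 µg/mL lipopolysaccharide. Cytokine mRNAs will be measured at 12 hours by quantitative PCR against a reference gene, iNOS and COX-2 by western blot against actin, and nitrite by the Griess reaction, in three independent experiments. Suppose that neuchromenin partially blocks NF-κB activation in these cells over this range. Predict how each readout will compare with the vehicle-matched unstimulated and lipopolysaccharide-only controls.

I start from where NF-κB sits in the pathway. Lipopolysaccharide activates it through TLR4, helped by the binding protein in serum, and it drives transcription of TNF-α, IL-1β, IL-6, iNOS and COX-2. Nitrite then accumulates from the nitric oxide made by iNOS. Every readout lies downstream of the proposed block, so partial inhibition should carry through to all of them, though unequally, because AP-1, C/EBP and interferon signalling also contribute.

Could cell damage mimic that pattern? Nitrite is the most exposed readout because it depends on cell number, but halving it through cell loss alone would require losing about half the cells. Simple cell loss would largely cancel from transcripts normalised to a reference gene and proteins normalised to actin. Sublethal injury could affect those, but nothing given suggests injury at 1 to 4 µM, and the assumed NF-κB inhibition already predicts a reduction per living cell. A parallel viability measurement would document this, but I have no reason to change the prediction.

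I expect unstimulated vehicle controls to show low cytokine mRNAs, little or no iNOS, faint COX-2 and nitrite near the medium background. Lipopolysaccharide alone should raise all of them strongly. With neuchromenin, cytokine mRNAs at 12 hours, both proteins and nitrite should fall below the lipopolysaccharide-only values while remaining above the unstimulated ones. The reduction should generally deepen from 1 to 4 µM, with nitrite broadly tracking iNOS and COX-2 possibly falling less. That pattern would support action at or upstream of inflammatory gene expression, while locating the step within the NF-κB pathway would take measurements such as IκBα degradation and p65 nuclear entry.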